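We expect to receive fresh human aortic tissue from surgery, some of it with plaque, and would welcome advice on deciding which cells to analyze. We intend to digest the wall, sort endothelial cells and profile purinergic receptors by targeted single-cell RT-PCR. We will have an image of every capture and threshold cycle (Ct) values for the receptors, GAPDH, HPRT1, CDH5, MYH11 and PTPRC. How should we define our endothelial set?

Collect smooth muscle cells from every digest, and compare their MYH11 with that of your candidates before rejecting anything on that gene. In fresh mouse aorta, single-cell RT-PCR detects this muscle marker at low levels throughout the endothelium. Should human aorta share that feature, excluding all positives would cost you the entire target population.

1. Use intron-spanning primers to keep genomic DNA from contributing. Add the endothelial genes GPR116 and ELTD1, also called ADGRF5 and ADGRL4, and several extra muscle genes. Lgr6 and Mrgprf serve in healthy mouse aorta, but Lgr6 falls in atherosclerosis, so choose genes your own muscle cells express.

2. Accept captures with one visible cell and both GAPDH and HPRT1. Reject those with unrelated markers, including leukocyte PTPRC.

3. Graph MYH11 Ct in CDH5-positive cells next to the muscle reference. Larger values mean fewer transcripts. If candidates are mostly negative, exclude the positives as usual. Mark cells within the muscle range as ambiguous.

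4. If most are faintly positive and distinctly separated, try a boundary halfway between the two median Ct values, provided it lies in a clear gap. Retain CDH5-positive cells with a larger MYH11 Ct or no signal, and remove cells high in both lineages' genes.

5. Recalculate your receptor results with the boundary moved one or two cycles in each direction, and state which findings depend on its position.

6. Call the retained population endothelial only if it expresses GPR116 and ELTD1 with your extra muscle genes low or absent.

"Can we count on this working in patient tissue?"

No. The pattern isn't established in human aorta, and the halfway boundary is only a starting point. Even in mice, the RNA could be made by the endothelium or carried over from muscle, and filtering removes no carryover. Your reference cells will show whether the levels separate, so collect them from the first specimen onward. Use the boundary if you see widespread weak signal, a gap and the right confirming genes, and leave unresolved cells out.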